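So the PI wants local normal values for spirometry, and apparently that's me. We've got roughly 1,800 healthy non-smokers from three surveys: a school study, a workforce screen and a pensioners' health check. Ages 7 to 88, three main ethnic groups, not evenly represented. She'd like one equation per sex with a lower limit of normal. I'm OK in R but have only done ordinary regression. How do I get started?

I'd use the LMS method in R's gamlss package, as the Global Lung Function Initiative (GLI) did. It extends regression so that the median, spread and skewness can vary with age, which you need for a sensible lower limit from 7 to 88.

First, tabulate age by sex, survey and ethnicity, and apply the same health and blow quality criteria throughout. Your main difficulty is that survey and age are entangled, so a different spirometer could masquerade as ageing. Calculate GLI z scores with the rspiro package and plot them against age, coloured by survey, looking for steps and comparing any overlapping ages. Show your PI this early. If means are within about 0.3 of zero and SDs near one, validating GLI locally may serve her better than new equations.

To fit your own, start for each sex with gamlss(fev1 ~ log(height) + pb(log(age)), sigma.formula = ~ pb(log(age)), nu.formula = ~ 1, family = BCCGo, data = d). Repeat for FVC and FEV1/FVC, keeping age in decimal years and choosing simpler models by BIC. Get L, M and S (nu, mu and sigma) from predictAll(), then calculate the lower limit, the fifth centile, as M * (1 - 1.645 * L * S)^(1/L).

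Agree with her how to handle ethnicity, because a pooled equation will mostly reflect your largest group. It can also mistake a changing ethnic mix for growth or ageing, say if your pensioners are mostly from the group with the largest volumes. One weight per group won't fix that, so check each group's share within each age band (weight times count, divided by the band's weighted total). I'd fit the pooled version, then compare its age curve with one weighting the groups equally and one including an ethnicity term. If shares trend with age and the curves diverge, keep the ethnicity term and average the group predictions in fixed proportions to get her single equation. You probably have too few people for separate curves.

Check worm plots with wp(), and use cross-validation to confirm that about 5% fall below the limit in each age band, survey and ethnic group. Bootstrap the limit too, as it will be shakiest in the oldest people. If there are large age gaps between surveys, restrict the reported range or adjust GLI instead. Cole and colleagues' 2009 Statistics in Medicine paper on age and size related reference ranges is a useful spirometry example to follow.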